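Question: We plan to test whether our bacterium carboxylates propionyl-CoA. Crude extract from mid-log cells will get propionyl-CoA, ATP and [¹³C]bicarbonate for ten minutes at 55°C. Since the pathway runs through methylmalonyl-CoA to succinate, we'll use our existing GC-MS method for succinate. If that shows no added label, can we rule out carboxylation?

Best answer: Your test depends on an intermediate staying as it is while it waits in a reactive mixture. Things left that way often take another form, and the longer they wait, the less of the original remains. Structural biologists see this when a purified fraction of single ribosomes turns out to hold many pairs, probably because a pairing protein keeps capturing partners after separation.

The chemistry differs, but your changeable species is methylmalonyl-CoA. If it breaks down before the mutase reaches it, the label never gets to succinate, and you would dismiss a carboxylase that was working. So no, you couldn't rule it out.

In hot crude extract, this thioester can hydrolyse faster than it accumulates, with no downstream metabolism at all. The label then ends up in methylmalonate, so look there first. Take samples at 0, 5 and 10 minutes, dry them under nitrogen, avoiding hot acid, and derivatise with MTBSTFA. Follow m/z 289 and 290, using standards to tell methylmalonate from its isomer succinate by retention time. Subtract the natural M+1 signal, about 24% of the unlabelled one, and check that the remainder grows with time and depends on ATP and propionyl-CoA.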